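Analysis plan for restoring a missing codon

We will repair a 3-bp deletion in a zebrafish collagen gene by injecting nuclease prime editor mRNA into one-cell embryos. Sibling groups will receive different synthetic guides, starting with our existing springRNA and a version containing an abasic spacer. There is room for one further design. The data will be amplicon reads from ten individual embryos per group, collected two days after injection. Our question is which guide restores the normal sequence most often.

Blocking scaffold read-through in embryos removes faulty alleles without measurably adding exact ones. The spacer could thus appear superior among edited reads while repairing no more DNA. Our primary outcome will be each embryo's exact reads divided by its total reads. Exact reads divided by edited reads will be descriptive only.

The third group will receive a pegRNA with a 13-nt homology arm, which we expect to outperform both springRNAs severalfold. Because evidence spans few loci, the measured primary outcome will decide. Groups this small may miss a modest spacer benefit.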